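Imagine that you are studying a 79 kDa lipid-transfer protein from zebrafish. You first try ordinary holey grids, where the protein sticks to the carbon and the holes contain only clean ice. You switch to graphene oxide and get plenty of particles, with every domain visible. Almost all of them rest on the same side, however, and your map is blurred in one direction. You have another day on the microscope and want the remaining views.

Normally you would tilt, and the drawback is lost signal. When unsupported ice has given a truncated map, you therefore first remove the partial classes and reclassify in 2D, looking for intact molecules in other orientations. But your holes were empty. There are no unsupported particles to search, so go ahead and tilt. Record a trial at 30–35°, because success with small proteins varies. If you see new views with clear secondary structure and your map improves, spend the rest of the day collecting.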